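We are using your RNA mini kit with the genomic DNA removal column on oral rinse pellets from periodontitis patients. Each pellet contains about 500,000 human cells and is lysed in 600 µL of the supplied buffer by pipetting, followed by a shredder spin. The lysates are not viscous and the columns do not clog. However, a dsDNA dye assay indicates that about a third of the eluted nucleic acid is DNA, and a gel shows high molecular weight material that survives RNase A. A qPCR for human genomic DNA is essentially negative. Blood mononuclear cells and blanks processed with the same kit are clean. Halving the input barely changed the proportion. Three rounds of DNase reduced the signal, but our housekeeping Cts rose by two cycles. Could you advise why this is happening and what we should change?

The DNA is most likely bacterial, from cells that survive your lysis step. Periodontitis rinses are rich in plaque organisms, which would explain RNase-resistant, DNase-sensitive material that your human qPCR misses. Pipetting and shredding leave tough bacteria intact, and the removal column can only capture released DNA, so break them open first. Overloading is unlikely, given the free-flowing lysates and the result of halving the input.

The two-cycle shift probably reflects RNA loss or damage during repeated DNase treatment, particularly if you used heat inactivation, or inhibition by carried-over buffer.

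We suggest the following:

1. Confirm the source by running a universal 16S qPCR without reverse transcription on untreated eluate, alongside your blood cell RNA and a blank, since polymerases can contain bacterial DNA. A signal many cycles earlier than both supports bacterial DNA. If it is weak, try a fungal ITS assay for Candida.
2. Add bead lysis before the removal column. Vortex the pellet in your 600 µL of buffer for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, as large glass beads are less effective. Spin at 12,000 g for 1 minute, load the supernatant on the removal column and continue without DNase. This is a sputum method, so validate it on your rinses.
3. For existing preps, human-specific RT-qPCR with clean no-RT controls is generally possible without DNase, although the DNA inflates absorbance readings and may compete in random-primed RT. With or without beads, quantify with an RNA-selective dye and normalise to human reference genes, since total yield includes bacterial RNA.
4. If DNA remains after bead lysis and you need it gone, for example for sequencing, add one on-column DNase digestion for 15 minutes at room temperature. If that is insufficient, substitute one in-solution digestion for 30 minutes at 37°C, followed by a column cleanup without heating.

To test this, split one lysate into your current method, beads, and beads plus DNase. Compare 16S and housekeeping Cts using equal eluate volumes, and choose the simplest version that clears the DNA and preserves your human signal. If substantial DNA persists, try pelleting intact bacteria instead (no beads, 3 minutes at full speed, leaving about 50 µL behind), or use acid phenol extraction followed by a column with DNase.

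For samples already treated three times, check integrity and avoid comparing them directly with untreated ones. Bacterial RNA confounds integrity numbers, so compare roughly 75 and 400 bp amplicons of one human transcript, where a wider Ct gap indicates more degradation.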